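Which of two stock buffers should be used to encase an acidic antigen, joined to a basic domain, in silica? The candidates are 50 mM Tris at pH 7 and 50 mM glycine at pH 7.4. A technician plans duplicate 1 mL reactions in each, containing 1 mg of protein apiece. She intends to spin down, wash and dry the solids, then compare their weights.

Dry weight sums silica, salts and protein, so it cannot measure capture. Magnesium, for example, can add precipitate while leaving most protein uncaptured.

The input protein, M, divides among solid, supernatant and wash. Each liquid holds its assayed concentration, C, times its volume, V. It follows that:

Captured fraction = 1 − (C_supernatant × V_supernatant + C_wash × V_wash) / M.

For acidic Ag85b, even with a basic partner, Tris gives essentially no filterable powder, while glycine brings this fraction near one. Another antigen could differ, so she should assay both liquids and choose glycine if it captures what Tris leaves behind.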